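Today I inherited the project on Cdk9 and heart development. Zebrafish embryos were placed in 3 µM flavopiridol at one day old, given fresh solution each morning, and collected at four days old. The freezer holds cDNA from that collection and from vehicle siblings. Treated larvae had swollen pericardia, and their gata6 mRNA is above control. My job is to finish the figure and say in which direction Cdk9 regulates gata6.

Data like these arise from two overlapping processes: the drug inhibits the kinase, and the animal then has days to respond. Even with fresh flavopiridol, phosphorylation of Cdk9's target, Ser2 of RNA polymerase II, can fall and then normalise by day four. Cdk9 protein can rise, and gata4 can go from reduced to elevated. My high gata6 might likewise hide an initial fall. The swollen pericardia do not settle this, since heart defects can outlast inhibition.

An endpoint blot would not be enough either. In human cancer cells on other CDK inhibitors, a transcript can rebound within a day while phosphorylation stays low. Above all, I need early samples.

1. I will repeat the exposure, taking RNA and protein from treated and vehicle siblings after 2, 4, 24, 48 and 72 hours.
2. I will blot each collection for phospho-Ser2, Cdk9 and a loading control. If an antibody works, I will add total polymerase II to distinguish less phosphorylation from less polymerase.
3. I will divide normalised phospho-Ser2 in treated fish by that in same-age controls. A climb towards one suggests adaptation. Rising Cdk9 would only support that reading, as it is not seen in every system.
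4. I will read the direction from the earliest RNA taken with the ratio clearly below one, treating any later reversal as possible rebound.
5. I will check that direction genetically and measure the remaining Cdk9 protein, because a large loss of mRNA can leave most of the protein intact.

The evidence for recovery is thin and comes from whole larvae, so I must establish my own timing and cannot assume that the heart follows it. Flavopiridol also hits other kinases. For now, my legend will say that gata6 is elevated after prolonged exposure, that kinase activity may have recovered, and that the increase may be compensatory.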